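This entry is for isolating the surfactant-rich phase in salt-assisted cloud-point extraction of drugs from plasma with Triton X-114. The usual approach is to centrifuge, decant the aqueous layer and keep what remains. With 6% surfactant near neutral pH, however, 20–30% (w/v) ammonium acetate can produce three layers, with the surfactant-rich phase between two aqueous ones. Decanting then leaves the lower aqueous layer with the extract, overstating its volume and diluting it. Expect only about 100 µL of extract per millilitre of mixture, so every 10 µL left behind adds about a tenth to its apparent volume.

Salt raises the density of water, and sufficiently salty liquid sinks beneath the surfactant-rich phase. Why aqueous liquid also remains above it is unknown.

For basic drugs such as antidepressants in plasma, use 10% ammonium acetate, which gives two layers. Near neutral pH, doubling the salt to 20% recovers only about a tenth more drug on average, and 30% recovers less than either. Raise the pH before adding more salt: at 10% salt, going from neutral to about pH 10 recovers roughly a third more.

For about 1 mL of mixture at pH 10.2, combine 250 µL of plasma, 50 µL of internal standard, 300 µL of 20% Triton X-114, 400 µL of 25% ammonia and 100 mg of ammonium acetate. One way to process it is to vortex for 5 minutes, heat at 60 °C for 20 minutes, and centrifuge at 10,000 g for 5 minutes at 25 °C. Then decant and dilute the extract with 500 µL of ethanol.

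If you need more than 10% salt, first run spiked plasma at that level, count the layers and locate the viscous surfactant-rich phase. If it lies in the middle, the first thing to try is to decant the upper layer and withdraw the lower one from the tube bottom with a microsyringe before measuring or diluting the extract. Compare retained volume, recovery and matrix effect with and without that step, alongside a tube at 10% salt.

The three-layer warning applies to human EDTA plasma with this salt and surfactant near neutral pH, heated to 60 °C and spun at 25 °C. With another salt, surfactant, matrix, pH or temperature, locate the extract before pouring anything off.

Decanting alone is right whenever there are two layers with the surfactant underneath. By default, use 10% ammonium acetate, make the mixture alkaline for basic drugs, and decant.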